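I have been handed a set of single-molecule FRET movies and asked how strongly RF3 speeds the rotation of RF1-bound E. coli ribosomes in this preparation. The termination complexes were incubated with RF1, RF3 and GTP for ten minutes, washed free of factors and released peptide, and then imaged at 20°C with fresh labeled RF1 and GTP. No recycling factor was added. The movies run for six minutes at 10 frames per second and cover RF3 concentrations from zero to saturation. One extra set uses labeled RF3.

My first question is whether the fit needs a term for activation. That matters when a ribosome carrying peptidyl-tRNA meets RF1 for the first time. It then waits about 30 s at 20°C before rotating, if the peptide is very short, however much RF3 is present. Rebinding times plus peptide release would underestimate that wait about tenfold.

These ribosomes, however, spent ten minutes with both factors and lost their peptide before imaging. They are already activated, and every arrival in the movies is a rebinding. Since the question concerns this preparation, the ordinary analysis is right.

1. I will measure each interval from RF1 arrival to rotation and take the mean at each RF3 concentration.

2. I will check the dye lifetime against the longest waits, which should be roughly 12 to 33 s without RF3. A lifetime near 300 s is comfortable, whereas one equal to the mean wait would halve my apparent mean.

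3. I will get k3, the rotation rate with RF3 bound, from the labeled RF3 movies. The clock starts at the productive RF3 arrival, and earlier unproductive visits do not count. I expect about 3 per second.

4. Holding k3 fixed, I will fit the means to τ = (K + [RF3]) / (k0·K + k3·[RF3]). Here K is the RF3 dissociation constant and k0 is the rotation rate without RF3, probably 0.03 to 0.08 per second.

5. I will confirm that the curve levels off near 1/k3, about a third of a second, and that RF1 leaves after rotation at around 0.8 to 1 per second.

Then I will report K and the acceleration k3/k0 as properties of RF1 rebinding at 20°C. The movies I have are sufficient, and no activation term belongs in the fit.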